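Dear colleague,

A match of just nineteen nucleotides may be enough to spoil a control RNA. In gene-silencing screens, an RNA meant to target nothing can lower the reporter signal, possibly through such an accidental match to a host gene. Candidates that lower it just as far are then passed as having no effect on expression.

Fungal geneticists can be caught out too. They put a gene under a repressible promoter and treat the strain without repressor as normal. Sometimes it is already impaired, despite healthy growth, and repression reveals only the remaining fraction of the gene's role.

Both lose sight of an effect because the standard of comparison shares it. That brings me to your plan.

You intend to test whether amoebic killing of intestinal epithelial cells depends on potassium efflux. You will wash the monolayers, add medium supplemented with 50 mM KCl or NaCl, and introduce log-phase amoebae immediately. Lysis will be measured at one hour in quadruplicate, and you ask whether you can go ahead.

Your standard is also a manipulated sample, with nothing untouched to show whether it has shifted. NaCl is your control RNA, and at this dose it prevents most killing in these cells, though the reason is unresolved. With both groups almost fully protected, you could abandon a correct hypothesis.

Please revise the plate first. A faulty RNA can be exchanged for a clean one, but your obvious substitute, choline chloride, protects too. Keep both controls, and dilute them and KCl twofold from 50 to about 1.5 mM. Run potassium sulfate at half those concentrations to supply potassium without extra chloride. Correct for spontaneous release at every dose, and normalise to killing without added salt. Then fit the half-inhibitory cation concentrations, with confidence intervals. You will have evidence of selectivity if the potassium salts match each other and act at reliably lower concentrations than either control.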